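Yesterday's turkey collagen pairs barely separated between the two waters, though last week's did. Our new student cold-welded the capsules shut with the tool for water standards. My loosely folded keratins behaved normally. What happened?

The cold welding almost certainly kept the vapour out. That tool is designed to make a watertight seal, so the collagen never saw either water, while your loosely folded keratins exchanged freely. Their normal behaviour also shows that the waters and equilibration were working.

Yesterday's collagen results can't be corrected reliably, even using last week's exchange fraction, because the capsules also trapped an unknown amount of room moisture. For the repeat:

- Weigh fresh collagen into silver capsules and fold them like the keratins, just enough to hold the sample and drop cleanly.
- Open any welded capsules you haven't run and transfer the contents to new ones, reweighing as you go.
- Equilibrate and dry samples and standards together, including one of last week's turkeys as a control.

For confirmation, put a welded and a folded portion of that control in each water. The folded pair should separate as before, and the welded pair should read nearly alike. If neither separates, check that the two halves of each pair really went into different waters.

It's worth adding a photograph of a properly folded capsule to the protocol, since sealing tightly is exactly what the student will have been taught for waters.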